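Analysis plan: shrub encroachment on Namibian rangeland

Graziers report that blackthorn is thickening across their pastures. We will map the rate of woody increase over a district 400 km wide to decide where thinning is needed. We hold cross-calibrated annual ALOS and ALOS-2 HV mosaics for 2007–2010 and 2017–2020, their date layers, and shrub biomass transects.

A path imaged on a wet day can mimic encroachment. Averaging only dilutes this error, and soil moisture regression may leave it, probably partly because the provider has already adjusted the mosaics. We will therefore let the change maps identify suspect acquisitions.

1. For all 16 early–late pairs, compute 100 × (late − early)/(early × years elapsed) from one-hectare linear power.
2. In windows 240 km across track by 90 km along, segment each map by days between acquisitions.
3. Record each segment's lower and upper quartiles, and its share of woody pixels (over 10 Mg C/ha) exceeding the all-pair median change.
4. Flag segments with any statistic outside that window's 10th–90th percentiles across segments and pairs.
5. Advance by thirds of a window, masking a pair wherever most windows flag it.
6. Composite each period, weighting years by their surviving pairs at each pixel. Convert to biomass, subtract and divide by the similarly weighted interval.

We will confirm that path edges fade while known thinned paddocks remain visible. Bias common to an entire period will escape this screening.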